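A worm anatomist who sees three dye-filled neurons where a related species has three would naturally give them the same names. Between Caenorhabditis and Pristionchus, that probably gets every name wrong, because one cell seems to have joined the stained set and another to have left. Axon routes are a safer guide.

Embryologists face something similar with neurofilament-M, a standard badge of the retina's output neurons. Early in chick development, precursors of the other neuronal classes briefly wear it too, and the tally comes out high. Both markers are being asked to certify identity beyond the circumstances that made their names.

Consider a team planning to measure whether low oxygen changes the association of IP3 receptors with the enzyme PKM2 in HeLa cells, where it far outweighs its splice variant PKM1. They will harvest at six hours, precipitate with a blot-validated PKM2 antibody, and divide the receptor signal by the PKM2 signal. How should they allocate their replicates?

That ratio presumes that a tool proved selective in one assay stays so in another, and if it doesn't, two populations are measured as one. The antibody stands where the dye and the badge stood, with PKM1 as the unrecognised neuron. Any receptor arriving on PKM1 enters the numerator while its carrier is left out of the denominator. Replication would only make the inflated figure more precise.

The first samples should therefore go to validation, because an anti-PKM2 with spotless blots can pull down PKM1 and IP3 receptors even after PKM2 is knocked out. Probe input, control IgG and precipitate for PKM1, which can emerge on the beads despite being undetectable in lysate. Repeat with knockout cells at both oxygen levels. If PKM1 and receptors persist above IgG, find an antibody that passes this test before spending replicates on the ratio.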